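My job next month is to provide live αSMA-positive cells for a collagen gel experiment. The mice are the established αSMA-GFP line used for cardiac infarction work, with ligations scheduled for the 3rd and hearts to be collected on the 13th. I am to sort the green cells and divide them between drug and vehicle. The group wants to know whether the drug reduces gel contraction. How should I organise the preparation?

The dates put the harvest ten days after infarction, and timing is what matters with this reporter. At day 4, most GFP-positive cells in these hearts contain αSMA, but about four in five αSMA-positive cells have no GFP. A sort that early collects a minority of the cells carrying the protein and leaves the rest in the negative fraction.

By day 10, reporter and protein agree closely in both directions. The green cells mostly contain αSMA, and most cells containing αSMA are green. It makes no difference to me whether the early mismatch comes from GFP lagging behind the protein or from unlabelled vascular mural cells, since the day 10 sort works in either case. I have the same line, organ and injury for which that holds, so the usual preparation is right.

First, I will get the collagen, medium and collection tubes ready, so that the cells do not sit waiting after the sort. I will also prepare uninjured fibroblasts for setting the gate.

Second, I will remove the infarcted hearts on the 13th, mince the ventricles and digest them to a cell suspension. I will filter out clumps and keep each mouse's cells separate.

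Third, I will add 7AAD, gate on single cells, and exclude those that take up the dye, because the gels need living cells.

Fourth, I will run the uninjured fibroblasts to establish GFP background and collect the cells above it into medium.

Fifth, I will count the sorted cells and seed equal numbers per gel, splitting each heart's yield between drug and vehicle. Contraction can then be compared within each mouse by following gel area.

The schedule stays as written. I will reserve the sorter for the 13th and hand over the GFP-positive cells that afternoon.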